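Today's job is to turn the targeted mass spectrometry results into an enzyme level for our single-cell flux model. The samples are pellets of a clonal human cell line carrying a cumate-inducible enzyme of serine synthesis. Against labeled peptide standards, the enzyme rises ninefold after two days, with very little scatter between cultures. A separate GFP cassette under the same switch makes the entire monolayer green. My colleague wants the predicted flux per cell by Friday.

However precise the spectrometer is, it measured a digested pellet, so nine is a mean. The green monolayer shows that the switch works everywhere, but the enzyme could still be piling up in a few cells. I have no good basis for guessing the odds in this line.

What I need is intracellular antibody staining for the enzyme, with and without the same cumate treatment. Flow cytometry will do, provided I gate single cells on a DNA dye, correct for background and keep bright events on scale. One peak moving intact would let me keep nine. Otherwise I'll place a gate using untreated cells and read off the positive share, f.

For cells of similar size and baseline, with negatives unchanged, positives average 1 + 8/f times baseline. An f of 0.4 would put them at 21. I'll test other gates and bootstrap the cultures. Because flux can plateau, I'll report both groups and calculate the mean as f × flux(positive) + (1 − f) × flux(baseline).

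Without a usable antibody by Friday, I'll label nine a culture average and supply predictions for several values of f.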